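Dear student,

When does measuring a cell become treating it? Consider bafilomycin, which blocks the last step of cellular recycling so that turnover can be measured. It also raises a signal that starts recycling, probably through oxidative stress. Take fed cells given the drug as your baseline, and their response to starvation can look too small.

Neuroscientists meet something similar when a recording pipette exchanges its solution with a neuron's contents. At certain rat synapses, recording the sending cell gradually strengthens transmission, possibly by washing out a calcium buffer. The mechanisms differ, but each tool moves the quantity it was brought in to read. Now to your plan.

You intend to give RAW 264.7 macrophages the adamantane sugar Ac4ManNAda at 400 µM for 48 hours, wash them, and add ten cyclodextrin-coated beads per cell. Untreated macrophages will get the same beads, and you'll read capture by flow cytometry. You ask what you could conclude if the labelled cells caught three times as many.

Your sugar corresponds to the drug or the pipette, and capture to the signal they shift. A macrophage roused by its label may catch more of anything, so you could be crediting recognition with too much.

The analogies can't give the direction, but here it is known. Without any cyclodextrin, this labelling raises CD11b and brings CD86 and F-actin to about the levels induced by lipopolysaccharide (LPS), though it induces no nitric oxide. Adamantane is probably responsible, since soluble derivatives partly reproduce the effect and the plain sugar ManNAc doesn't. A tripling would therefore show only that labelling increases capture.

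Please compare those markers after vehicle, full reagent, amantadine and adamantanecarboxylic acid (up to 800 µM), and ManNAc (fivefold higher), with 24 hours of 100 ng/mL LPS as a benchmark. Then add plain beads to your assay. Labelled minus unlabelled capture of plain beads estimates activation, while coated minus plain capture within one labelled batch estimates recognition.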